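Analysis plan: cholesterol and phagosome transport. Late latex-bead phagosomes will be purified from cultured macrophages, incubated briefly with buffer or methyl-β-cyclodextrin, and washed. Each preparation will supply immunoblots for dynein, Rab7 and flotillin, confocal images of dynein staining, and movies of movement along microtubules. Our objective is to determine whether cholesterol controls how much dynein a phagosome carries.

We will load equal phagosome numbers, matched by optical density at 600 nm against bead standards, and report each protein separately. Neither Rab7 nor flotillin will serve as a denominator. Extraction can remove about half of each while dynein stays bound, producing a false doubling (1/0.5 = 2). Reduced movement will not count as evidence of motor loss, because retained dynein can disperse from its clusters. We will assess dispersal as a lower standard deviation of staining around each rim. Because findings vary between laboratories, we will verify retention in our own preparations.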